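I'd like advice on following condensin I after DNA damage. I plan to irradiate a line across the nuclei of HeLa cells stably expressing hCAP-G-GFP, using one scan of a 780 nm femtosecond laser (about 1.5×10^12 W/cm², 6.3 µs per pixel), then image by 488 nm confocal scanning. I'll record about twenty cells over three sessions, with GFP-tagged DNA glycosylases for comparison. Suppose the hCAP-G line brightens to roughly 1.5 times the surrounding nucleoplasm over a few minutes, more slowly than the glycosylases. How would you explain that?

A focused 780 nm femtosecond pulse causes multiphoton damage along the scanned line, including base lesions and strand breaks. Proteins that bind those lesions, or the repair factors assembled on them, become locally concentrated.

Could the GFP tag be responsible? It would need its own affinity for damaged chromatin, but free GFP diffuses rapidly and has no appreciable tendency to bind there. Any GFP bleached by the laser would make the line darker, and recovery by diffusion would only return it to baseline. Neither explains a rise to 1.5 times the surroundings over minutes. The glycosylases also carry the same tag yet arrive faster, as expected if the attached protein sets the kinetics.

Glycosylases recognise damaged bases directly, so they gather quickly. The slower hCAP-G response fits binding to something that develops afterwards, such as repair intermediates or PARP1-associated assemblies, although timing alone cannot identify the partner. The best explanation is that nuclear hCAP-G, presumably within condensin I, is recruited to the damaged DNA, modestly and more slowly than the glycosylases.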